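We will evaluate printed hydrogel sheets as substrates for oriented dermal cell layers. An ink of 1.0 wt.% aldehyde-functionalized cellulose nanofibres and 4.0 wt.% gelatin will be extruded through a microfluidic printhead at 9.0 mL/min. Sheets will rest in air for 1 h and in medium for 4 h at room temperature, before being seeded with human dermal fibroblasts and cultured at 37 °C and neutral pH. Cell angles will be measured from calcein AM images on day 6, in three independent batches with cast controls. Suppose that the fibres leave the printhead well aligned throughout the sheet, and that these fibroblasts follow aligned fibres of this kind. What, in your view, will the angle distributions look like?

The alignment has to survive from printhead to imaging, and the first opportunity for loss is just after extrusion. At 1.0 wt.%, however, long nanofibres are crowded and rotate slowly. During the room-temperature rests, gelatin sets and its amines form imine bonds with the fibre aldehydes, fixing the orientation before seeding.

At 37 °C, gelatin's physical junctions melt and some unbound gelatin will leach out. Imines are also reversible, so hydrolysis might release the fibres to Brownian rotation. Erasing alignment would require most attachments on a fibre to be open together, with enough room for it to turn. Each fibre has many attachments, which can re-form at neutral pH, and remains caged by its neighbours. Some swelling and softening are therefore likely, but randomization within six days is not. The cellulose stays behind, and fibroblasts cannot digest it. Cells also orient within the first day or two, after which their neighbours and deposited matrix help maintain that direction.

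On day 6, printed sheets should show a clear single peak around the extrusion direction in all three batches, with most cells within roughly 20 to 30° of it. Cast controls should give a broadly flat distribution when fields are pooled, although crowded patches may align locally in unrelated directions.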